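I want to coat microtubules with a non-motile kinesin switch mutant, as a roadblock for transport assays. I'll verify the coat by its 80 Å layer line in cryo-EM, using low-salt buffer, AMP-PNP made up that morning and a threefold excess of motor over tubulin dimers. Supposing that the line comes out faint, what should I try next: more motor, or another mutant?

Most people would blame old nucleotide, but yours will be fresh. Look instead at whether your test is stricter than your goal. When a visible result takes more than the process you want, success can pass for failure. People screening bacteria for digestion of the polymer levan lose active clones by insisting on clear halos, which probably need more thorough breakdown than cloudy ones do.

You want occupied sites, whereas the line wants occupied sites with heads in neat register. A mutant that clings but sways gives a faint line even at saturation. More protein wouldn't help, and you might abandon a usable roadblock.

So reanalyse before changing anything. Look for a shaggy coat in the micrographs, then align and sum segments without favouring those that look decorated. Compare density outside the wall with bare and saturated wild-type microtubules imaged the same way. Ample density with a faint line means that you have a coat, just a disordered one. Back that up by co-sedimentation in your exact buffer and nucleotide, with a no-microtubule tube. Add motor or change mutants only if density and pelleting are also low.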